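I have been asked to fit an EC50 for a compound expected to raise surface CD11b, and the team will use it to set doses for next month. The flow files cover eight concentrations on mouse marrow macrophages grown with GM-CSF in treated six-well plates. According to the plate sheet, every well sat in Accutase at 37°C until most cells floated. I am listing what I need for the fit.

That 37°C incubation catches my eye, because warm Accutase can lower the very CD11b signal I am fitting. If the compound changes adhesion, digestion time could vary with dose and shift the EC50. Even equal times would not guarantee equal losses. I will request fresh plates, digested for just ten minutes at room temperature, with the cells still attached gently scraped and pooled with those released. The size of the loss is poorly established, so I also want parallel vehicle and top-dose wells lifted with EDTA as a check before I recommend doses.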